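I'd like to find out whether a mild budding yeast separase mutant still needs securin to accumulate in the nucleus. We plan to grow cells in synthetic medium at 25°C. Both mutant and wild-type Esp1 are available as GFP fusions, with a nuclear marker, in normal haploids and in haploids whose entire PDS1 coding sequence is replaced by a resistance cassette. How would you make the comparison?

You'll be treating one condition as zero, so I first asked whether anything could still be working there. A small remainder can mimic independence: a badly damaged biotin-synthesis enzyme, when abundant, still feeds a bacterium and makes its catalytic residue seem unnecessary.

With a securin degron that would matter. Some protein survives, probably enough to activate separase without restraining it, and growth can't be interpreted until extra wild-type ESP1 has shown the direction. All of that requires some securin to be made, however, and your cassette strains have no gene to make it from.

Use them as the securin-free condition. Image all four strains with identical settings, compare cells at matching cell-cycle stages, and measure nuclear relative to cytoplasmic GFP. If the mutant retains its nuclear enrichment in the deletion while wild-type Esp1 loses it, conclude that it accumulates without securin.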